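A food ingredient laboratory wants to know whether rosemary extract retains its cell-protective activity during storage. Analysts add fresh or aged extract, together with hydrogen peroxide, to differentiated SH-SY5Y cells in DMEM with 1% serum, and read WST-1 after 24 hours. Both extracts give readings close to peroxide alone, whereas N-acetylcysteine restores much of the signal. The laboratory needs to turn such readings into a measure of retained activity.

Let V be the vehicle signal and H the signal with peroxide alone. An extract preventing a fraction p of the injury gives T = H + p(V − H). Percent protection is therefore 100 × (T − H) / (V − H).

Every term comes from cells in a particular medium, so p depends on that medium. For carnosic acid, a rosemary constituent, p can be near zero in DMEM with 1% serum yet substantial in Neurobasal, without pretreatment. If fresh extract scores zero, storage losses are invisible. N-acetylcysteine has a positive p in both media, so its response cannot establish that the extract's activity is detectable.

It follows that medium must be varied. One day before exposure, place parallel cultures in phenol red-free, serum-free Neurobasal-A with 0.4% antioxidant-free B27. Because injury also changes, titrate peroxide until H/V matches across media. Add closely spaced, nontoxic extract dilutions with the peroxide, subtract cell-free blanks, and confirm by LDH. Compare aged with fresh material wherever fresh material protects.

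Evidence for this effect is slim and may not extend to extracts, so include 5 µM carnosic acid and test the extract-by-medium interaction.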